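No cuts, therefore no binding: that is the hasty reading when a protein fused to a nuclease leaves its DNA sites untouched. Today's reading explains that a short linker can silence a fusion that cuts well with a longer one, probably by keeping the nuclease out of reach. What I take from it is that a construct's design can add a condition for detection that has little to do with the question.

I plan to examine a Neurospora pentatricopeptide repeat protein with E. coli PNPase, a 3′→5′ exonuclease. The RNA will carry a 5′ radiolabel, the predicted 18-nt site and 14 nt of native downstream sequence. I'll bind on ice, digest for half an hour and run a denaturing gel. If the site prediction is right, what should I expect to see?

My construct also builds in a condition, and a true interaction that fails it will be invisible. The fusion must bind and reach, while my protein must bind and stand firm against an enzyme already in motion. I might get a shortened band, but I might get an empty lane and wrongly blame the prediction.

The analogy can't supply the fix, which here means removing length. For one yeast protein, an 8-nt tail apparently lets Synechocystis PNPase digest through the bound site, probably by shoving the protein off. Other labs get mixed results, and both my proteins come from different organisms, so this is only a suspicion.

To settle it, I'll make my first test on RNA ending 0–1 nt after the site, with the tailed version alongside. I'll score full-length survival against protein-only lanes, with BSA and nonbinding RNA controls. Protection of only the trimmed RNA, with both binding in gel shifts, would implicate the tail. For the boundary, I'll try Dis3 separately on tailed RNA.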